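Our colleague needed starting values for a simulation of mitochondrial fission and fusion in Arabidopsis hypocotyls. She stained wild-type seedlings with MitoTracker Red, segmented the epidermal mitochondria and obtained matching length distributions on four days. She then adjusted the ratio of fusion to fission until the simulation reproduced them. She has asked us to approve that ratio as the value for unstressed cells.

The ratio should wait, because it inherits any error in the lengths. MitoTracker Red can make Arabidopsis mitochondria appear longer than encoded markers do, and the model would interpret that excess as more fusion or less fission. Four matching days cannot expose a bias present on all four.

The essential revision is to refit using unstained seedlings that stably express a matrix fluorescent protein, keeping the cell layer and light history unchanged. A second line with an outer membrane marker would guard against effects of the reporter itself.

The size of the dye effect is poorly established, so she must measure it if she wants to retain her original data. She should divide reporter seedlings between dye and mock treatments with identical solvent, timing and rinses, then segment both in the reporter channel. After averaging seedling medians within each group, she can calculate percentage bias as 100 × (stained / mock − 1), with a confidence interval across seedlings. The old data are usable only if that interval excludes changes that matter to the fit and dye outlines also match reporter outlines.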